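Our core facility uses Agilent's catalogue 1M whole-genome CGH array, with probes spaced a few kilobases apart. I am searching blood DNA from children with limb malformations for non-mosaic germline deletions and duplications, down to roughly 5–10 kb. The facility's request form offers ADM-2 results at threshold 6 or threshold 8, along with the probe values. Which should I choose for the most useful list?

Choose 6, without Fuzzy Zero. Your smallest targets cover few probes, and scores grow with probe count, so 8 can lose them while keeping broad baseline waves. Take intervals down to two probes with absolute mean log2 ratios above 0.3. Then demand that a third of their probes (two in three-probe calls) reach +0.5 or −0.8, which waves seldom manage. Review the plots yourself, including uncalled candidate genes, and confirm findings independently. These cutoffs rest on limited custom-array evidence, so try them first on small known variants run on your design.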